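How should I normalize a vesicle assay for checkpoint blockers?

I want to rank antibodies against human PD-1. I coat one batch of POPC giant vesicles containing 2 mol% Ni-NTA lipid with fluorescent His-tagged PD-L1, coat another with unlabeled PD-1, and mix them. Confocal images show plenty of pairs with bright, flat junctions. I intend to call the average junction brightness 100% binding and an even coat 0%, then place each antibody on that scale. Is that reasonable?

Your zero needs to be measured. PD-L1 on these vesicles can make them adhere and can collect at their junctions without any PD-1. Some of your bright pairs may therefore be two PD-L1 vesicles, which an antibody against PD-1 should leave intact. On your scale, even a perfect blocker could look partial.

1. Image PD-L1 vesicles alone and PD-1 vesicles alone at your assay loading. This matters most, so repeat it for each preparation. You can start with 1.25–2.5 pmol protein per roughly 1.6 µg lipid in 200 µl, incubated for 30 minutes.
2. Run labeled CD58 alone as a negative control, and CD58 vesicles with CD2 vesicles as a positive control. Like PD-1, CD58 is not expected to stick to itself, so it cannot supply the baseline for PD-L1.
3. Subtract background and measure mean intensities at the junction and on the free membrane of both vesicles. Calculate R = I(contact) / [I(free A) + I(free B)]. Two equal coats that merely overlap look twice as bright and give R = 1.
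4. Confirm that a lipid dye gives a value near 1, so that extra membrane does not explain the signal.
5. Mark the PD-1 vesicles with their own lipid dye, and score mixed pairs separately from pairs of PD-L1 vesicles.
6. Rank the antibodies on mixed pairs only, report the value for PD-L1 alone alongside, and compare means across at least three preparations.

Membranes may promote this sticking by concentrating and aligning proteins until weak interactions cooperate. The evidence comes from one laboratory, however, and dye or aggregation could contribute. If you need to know the cause, compare freshly size-excluded and mostly unlabeled protein, and titrate the surface density.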